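**Mapping dead cells in sections**

Even on ice, antibody escapes from plasma cells being loaded into nanovials, tiny open particles meant to catch each cell's own output. It crosses the common liquid and sticks to other particles, so non-secretors score as secretors.

Likewise, apparently resistant citrus shoots grafted onto infected roots can have bacterial DNA in their stems, probably imported from below, and be misjudged as susceptible. Both assays mistake a received signal for a locally earned one.

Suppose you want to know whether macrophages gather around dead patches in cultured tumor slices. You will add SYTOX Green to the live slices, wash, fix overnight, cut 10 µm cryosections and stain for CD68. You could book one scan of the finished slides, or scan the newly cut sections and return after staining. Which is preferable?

Here too, a transferable marker is read after it has had a chance to reach the neighbors. Dead patches correspond to secretors or roots, and formerly living cells to the false positives, so death would be overstated. SYTOX can stay in place through fixation and sectioning but spread to all nuclei on wetting, probably as residual dye enters permeable cells. Nanovial users intercept their stray signal with a blocker. Here you record the pattern before it moves, so book two scans.

1. Warm frozen slides in a closed container with desiccant, then air-dry in the dark.
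2. Scan without buffer, mountant or coverslip, confirming that patches are visible.
3. Immunostain and rescan.
4. Align by edges and holes, never by macrophages, and outline dead patches on the dry scan.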